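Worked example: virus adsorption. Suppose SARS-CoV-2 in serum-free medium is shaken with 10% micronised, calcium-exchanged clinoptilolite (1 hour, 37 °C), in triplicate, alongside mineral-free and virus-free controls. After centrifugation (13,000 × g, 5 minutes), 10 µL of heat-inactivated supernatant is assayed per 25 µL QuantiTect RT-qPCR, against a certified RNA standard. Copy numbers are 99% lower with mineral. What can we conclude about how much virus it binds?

A 99% drop is a delay of about 6.6 cycles, so I ask what else could cause that while every control passed. The mineral-free control and RNA standard never meet the mineral, and the virus-free control is negative whether or not amplification works. None would reveal inhibition by the supernatant, which enters unpurified as 40% of the reaction.

Centrifugation should remove most particles, but it leaves dissolved ions. Clinoptilolite is a cation exchanger, here loaded with calcium and shaken in roughly 150 mM sodium plus some potassium. At 100 g/L and roughly 1–2 milliequivalents per gram, it holds the equivalent of 50–100 mM calcium. Releasing just a fifth gives 10–20 mM in the supernatant, or 4–8 mM in the reaction, and heat inactivation won't reliably remove it.

That matches or exceeds the few millimolar magnesium with which calcium competes at the polymerase, so substantial inhibition is likely. A fall in amplification from 2 to 1.7 per cycle would move cycle 22 to nearly 29, enough to produce the whole result without any binding.

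I therefore can't conclude that the mineral binds 99% of the virus, or put any figure on binding. Some adsorption is possible, but released calcium could well explain much or all of the drop. I would spike known RNA into virus-free mineral supernatant and untreated medium, expecting a delay in the former that eases on dilution. Then I would remeasure binding using extracted RNA with an internal recovery control, checking that the missing RNA turns up in the pellet.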